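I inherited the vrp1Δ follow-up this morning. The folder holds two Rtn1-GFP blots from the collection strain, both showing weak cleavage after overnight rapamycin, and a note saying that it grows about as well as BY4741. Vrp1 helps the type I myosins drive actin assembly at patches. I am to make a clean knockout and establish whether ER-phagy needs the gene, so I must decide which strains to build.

That good growth bothers me, because losing Vrp1 should cripple patches. Passaging may have selected a suppressor that my remake will lack, even in BY4741. Fresh end3Δ cells die in overnight rapamycin, and I expect similar trouble. That is an analogy, so I'll compare old and new strains at 25°C and 37°C and count dead cells early and late in treatment. Meanwhile, I'll build a degron. After 90 minutes in 250 µM auxin, I'll verify protein loss, add 200 ng/mL rapamycin, and compare Atg11–Atg40 colocalization with undepleted controls at zero and three hours.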